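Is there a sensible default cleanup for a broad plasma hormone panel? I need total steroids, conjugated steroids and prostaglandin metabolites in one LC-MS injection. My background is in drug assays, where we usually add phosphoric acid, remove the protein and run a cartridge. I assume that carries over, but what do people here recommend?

Swap the acid for a short protease treatment. Crashing intact proteins can remove the hormones they carry, and phosphoric acid may leave you with even less. Incubate plasma and internal standards with about 0.4 mg/mL proteinase K plus 5 mM calcium chloride, shaking for 15 minutes at 37 °C. This probably liberates the bound fraction. Next, crash with zinc sulfate and methanol, spin, and bring the supernatant to roughly 25% methanol for HLB loading. The evidence is modest and doesn't rule out other acids, so confirm the gain on a split pool.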